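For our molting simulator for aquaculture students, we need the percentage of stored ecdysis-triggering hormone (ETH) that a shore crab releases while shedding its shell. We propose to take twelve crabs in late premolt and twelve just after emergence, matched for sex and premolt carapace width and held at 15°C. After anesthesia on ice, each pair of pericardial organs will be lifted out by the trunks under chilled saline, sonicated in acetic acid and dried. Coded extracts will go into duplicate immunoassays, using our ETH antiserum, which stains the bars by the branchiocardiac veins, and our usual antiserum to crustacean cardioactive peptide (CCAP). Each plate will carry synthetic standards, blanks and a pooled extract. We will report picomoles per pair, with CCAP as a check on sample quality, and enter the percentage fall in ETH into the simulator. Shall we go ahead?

We need the extracts to contain the ETH store, so where exactly is it? Our antiserum stains the bars by the branchiocardiac veins, yet we plan to lift the organs out by their trunks. The bars are delicate and anchored around the vein openings, so pulling could tear them and leave much of the ETH in the crab. We cannot be sure how often that would happen, but tissue may tear differently in a soft, newly swollen animal, creating or hiding a fall.

Would CCAP warn us? Probably not, because it is plentiful in the trunks, and an organ missing its bars could still give a healthy reading. CCAP is also released at ecdysis, so a low postmolt value could mean either secretion or poor recovery. Our standards, blanks and pooled extract cover assay performance, but cannot reveal tissue that never reached the tube.

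The other worries seem smaller. Water uptake would distort a concentration per unit weight, but we are reporting picomoles per pair and matching on premolt width. Chilling and acid extraction should limit degradation, and both groups receive the same anesthesia. Synthesis during the molt could make depletion understate release, although over so short an interval net depletion seems adequate for a teaching simulator. Twelve crabs per group should reveal a large fall, even if the percentage is approximate.

We should go ahead with a changed dissection, cutting each organ free with its bars and the adjoining vein openings attached, using the same landmarks in both groups. Before committing the twenty-four crabs, we should try this on a couple of spare animals at each stage and stain both the removed tissue and the remaining site for ETH. Once the stained structures reliably come away with the sample, we can run the assays and enter the fall as our estimate of release.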